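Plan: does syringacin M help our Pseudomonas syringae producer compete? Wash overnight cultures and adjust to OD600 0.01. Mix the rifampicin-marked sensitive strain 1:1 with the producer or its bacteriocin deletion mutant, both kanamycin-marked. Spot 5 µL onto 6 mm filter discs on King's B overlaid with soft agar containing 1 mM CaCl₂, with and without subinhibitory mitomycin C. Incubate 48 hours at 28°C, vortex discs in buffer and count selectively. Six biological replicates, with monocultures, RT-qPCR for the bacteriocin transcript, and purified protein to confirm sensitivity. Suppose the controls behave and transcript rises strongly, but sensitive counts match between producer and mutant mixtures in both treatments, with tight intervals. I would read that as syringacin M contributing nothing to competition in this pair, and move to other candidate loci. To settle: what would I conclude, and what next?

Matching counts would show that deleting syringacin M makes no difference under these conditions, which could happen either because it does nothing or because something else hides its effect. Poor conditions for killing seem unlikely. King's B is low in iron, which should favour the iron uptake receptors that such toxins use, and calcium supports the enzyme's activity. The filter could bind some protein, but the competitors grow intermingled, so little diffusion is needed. How would the toxin get out, though? Syringacin M has no known dedicated lysis gene, so producers on continuously moist discs may simply retain it. Reasoning stops at that possibility. Experimental evidence on this system, so far limited in strain coverage, shows that induction alone can give no suppression, while drying releases the protein and suppression follows on regrowth.

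Keep the locus and add one drying cycle. Grow both mixtures for 16 hours, hold the discs in an empty dish over saturated MgCl₂ in a sealed container for four hours, then transfer them unrinsed to fresh calcium overlays. Count at 48 hours after spotting, alongside undried discs, and count spare discs before and after drying.

Fewer sensitive cells with the producer than with the mutant, only on dried discs, would mean syringacin M does contribute. Matching counts with little producer death would call for longer drying. Matching counts despite a roughly 100-fold producer kill would weigh more against a role, though release would remain unconfirmed.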